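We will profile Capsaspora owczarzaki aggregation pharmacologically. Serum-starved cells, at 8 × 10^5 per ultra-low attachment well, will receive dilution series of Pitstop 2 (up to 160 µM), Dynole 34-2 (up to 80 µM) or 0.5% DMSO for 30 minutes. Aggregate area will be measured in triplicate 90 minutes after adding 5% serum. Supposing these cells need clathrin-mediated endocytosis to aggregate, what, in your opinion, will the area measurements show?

I start from what each compound does. Pitstop 2 targets the clathrin terminal domain, and Dynole 34-2 inhibits dynamin, which pinches off coated vesicles. Both act within minutes, so a 30-minute pretreatment should have uptake suppressed when the serum arrives. If aggregation needs that uptake, either should interfere with it.

I wonder whether the serum could undo the block, because these hydrophobic compounds bind albumin. At 5%, serum supplies roughly 20 µM albumin, which is enough to blunt the low doses. To erase the effect, though, it would have to take up nearly all of 160 µM Pitstop 2 or 80 µM Dynole 34-2, several times its own concentration. Together with any weaker binding to the Capsaspora proteins, I expect that to shift the curves towards higher doses without flattening them.

Then I consider whether the compounds might stop aggregation for unrelated reasons. Pitstop 2 also affects clathrin-independent uptake, and Dynole 34-2 is a lipophilic amine that could damage membranes at the top of the range. That is a real possibility, but it would also reduce aggregate area, so it would not overturn the prediction. It limits how confidently I could argue backwards from smaller aggregates to clathrin. Agreement between two unrelated scaffolds helps, and inactive analogues with a viability or washout check would strengthen that argument.

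So I expect a dose-dependent fall in aggregate area with both inhibitors. The DMSO wells should form large, compact aggregates by 90 minutes, the lowest doses should look much the same, and intermediate doses should give smaller, looser clumps. At the highest doses I expect mostly dispersed cells, with area near the level seen without serum. My rough guess is that the transition will fall in the tens of micromolar, possibly lower for Dynole 34-2.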